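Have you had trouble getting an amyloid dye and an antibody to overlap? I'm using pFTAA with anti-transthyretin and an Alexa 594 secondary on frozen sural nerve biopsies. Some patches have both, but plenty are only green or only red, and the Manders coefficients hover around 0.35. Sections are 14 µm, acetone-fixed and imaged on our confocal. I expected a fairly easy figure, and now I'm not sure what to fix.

Partial overlap is common, so there may be little to fix. pFTAA binds fibrils, whereas the antibody also sees nonfibrillar transthyretin and can miss epitopes buried in compact amyloid.

Check a z-stack first. Red confined to the surfaces means poor penetration, so try 8 µm sections and overnight primary at 4°C, adding pFTAA last. Unstained and no-primary controls will reveal autofluorescence and secondary background. If green-only patches persist, confirm them with Congo red on an adjacent section and try an antibody against another epitope. Before calling red-only patches nonfibrillar, check them with Congo red or thioflavin S, since pFTAA can miss some amyloid, though this may not apply to transthyretin.

Manders is sensitive to threshold and background, so for the figure I'd show both channels and report the fraction of pFTAA deposits with transthyretin in or around them.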